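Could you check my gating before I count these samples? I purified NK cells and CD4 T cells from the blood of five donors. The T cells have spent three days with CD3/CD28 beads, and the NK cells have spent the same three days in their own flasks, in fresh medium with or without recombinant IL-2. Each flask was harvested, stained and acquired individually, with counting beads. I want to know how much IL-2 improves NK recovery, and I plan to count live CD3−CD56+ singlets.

Your planned gate is appropriate. CD3 exclusion becomes a problem when NK cells have been cultured in contact with activated T cells, because they can pick up surface CD3 and fall outside the gate. Those experiments need a pre-culture label or positive NK markers. Your NK cells stayed in their own flasks, so they had no such contact.

Gate live singlets, select CD3−CD56+ events with your usual controls, and convert them to absolute numbers using the counting beads. Then compare recovery with and without IL-2 within each donor.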